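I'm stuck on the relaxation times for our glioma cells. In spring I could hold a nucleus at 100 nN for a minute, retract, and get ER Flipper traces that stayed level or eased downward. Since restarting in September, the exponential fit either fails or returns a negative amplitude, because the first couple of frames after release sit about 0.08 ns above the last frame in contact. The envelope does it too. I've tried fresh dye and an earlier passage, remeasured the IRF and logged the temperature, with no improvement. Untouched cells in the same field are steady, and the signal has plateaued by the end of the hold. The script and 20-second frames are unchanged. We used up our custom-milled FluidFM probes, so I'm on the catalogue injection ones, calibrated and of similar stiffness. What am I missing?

My best bet is the probe's shape. Catalogue injection probes are pyramids, and withdrawing one after deep indentation appears to stress the cell again, lifting ER and envelope lifetimes above their contact values. With sharpened cylinders, which your milled probes may have been, lifetime tends to stay level or ease down. Matching stiffness doesn't control for that, and a second load would explain why your decay fit fails.

Your plateau and steady neighbours argue against creep and drift, so I'd consider these causes, in order:

1. The pyramid reloads the envelope and ER as it withdraws. Membrane dragging on the tip is plausible but unproven. Look for adhesion or a long force plateau on retraction, and retract far enough for the force to return to zero. Passivate with PLL-g-PEG or your previous coating, though the rise can persist with coated tips.
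2. Fluid is moving through the aperture and swelling or aspirating the cell. Check whether nuclear size changes, and balance the pressure, since a nominal zero can leave hydrostatic flow.
3. Background light from the new probe lowers the fitted lifetime during contact, so withdrawal looks like a rise. Neighbouring cells could miss this local effect. Look for an extra fast decay component, and see whether the step persists after barely touching the cell.

Check the spring design first, using an SEM image of a spent probe if the drawing is lost, and compare spring and September force curves for depth and sudden drops. Then test about five cells each with the pyramid and a sharpened cylinder (1 µm aperture, 50° bevel) on the same day, matching stiffness, hold time, retraction speed and script. If the rise disappears, go back to milled probes.

Either shape can puncture at 100 nN. Check for cytoplasmic leakage of a nuclear reporter in a separate dish, although a small puncture may leak little.

Meanwhile, you could work below the breakthrough force, or use a rounded or small bead AFM probe if you aren't injecting, but treat either as a new condition. Report the rise separately as a withdrawal response, and add a frame at five minutes to check recovery. Don't fit it as passive relaxation, drop the first two frames or pool these traces with spring's, because they probably describe recovery from a different stimulus.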